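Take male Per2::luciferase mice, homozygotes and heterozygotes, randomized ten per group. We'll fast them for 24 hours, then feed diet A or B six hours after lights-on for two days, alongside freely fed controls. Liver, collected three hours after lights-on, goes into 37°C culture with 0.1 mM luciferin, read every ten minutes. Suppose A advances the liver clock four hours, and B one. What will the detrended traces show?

We will see roughly daily oscillations in all three groups, with diet A livers peaking about four hours before the freely fed controls and diet B livers about one hour before them. A will therefore lead B by about three hours.

The luciferase is fused to PER2, so light output follows the rise and fall of that clock protein, and liver explants carry their timing into culture. Detrending removes the slow baseline drift and leaves the oscillation, whose amplitude will fade over successive days. We will compare the same early, well-defined peak in every trace, after the initial disturbance from preparation has passed. If controls peak at 36 hours in culture, for example, we expect B near 35 hours and A near 32, with the troughs displaced similarly.

We might wonder whether mixing homozygotes and heterozygotes could distort those gaps. Two reporter copies mainly make the tissue brighter, and brightness does not move a peak. The tag can modestly affect period, but our mice share a lighting schedule, and an early peak allows little time for period differences to accumulate. Randomization also spreads the genotypes across diets. Even if genotype shifted the peak by a full hour, a split of seven homozygotes in one group and three in another would move their comparison by only 0.4 hours, far short of the three hours between diets.

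Readings every ten minutes are ample to locate these peaks, so variation between mice will set our precision. With ten per group, the A traces should stand clearly ahead of both other groups, while the B traces will overlap the controls, with their average about an hour earlier.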